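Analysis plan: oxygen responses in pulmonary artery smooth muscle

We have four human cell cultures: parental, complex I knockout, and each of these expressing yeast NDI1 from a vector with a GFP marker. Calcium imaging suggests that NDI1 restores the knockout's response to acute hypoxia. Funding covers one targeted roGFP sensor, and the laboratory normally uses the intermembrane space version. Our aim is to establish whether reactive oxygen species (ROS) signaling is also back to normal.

Sensor location. We will target roGFP to the matrix, because NDI1 faces that compartment. This choice matters more than any other. In mouse glomus cells, NDI1 converts the usual hypoxic decline in matrix ROS into an increase, probably because reduced ubiquinone builds up and the stalled enzyme leaks electrons. Peroxide may then spread outward, so our usual sensor could look normal despite a different source.

Constructs. We will remake both NDI1 cultures without the GFP marker, whose fluorescence would contaminate the readings.

Recording. Each cell will be imaged continuously through baseline, hypoxia near 15 mmHg, and recovery. After background subtraction, we will calculate the excitation ratio R = F400/F484 and ΔR = R(hypoxia) − R(baseline), taking the hypoxic value before oxygen returns. Positive values mean oxidation. Once recovery is confirmed, 0.1 mM hydrogen peroxide will verify that the sensor responds.

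Comparison. The primary outcome is the sign of ΔR in each culture. Pilot recordings will supply the effect size and variability needed to set sample sizes. Parental cells without NDI1 are the reference. Parental cells with NDI1 count as an experimental group, since the enzyme can reverse the matrix response even alongside working complex I.

Enzyme attribution. We will record NADH autofluorescence with and without 1 µM rotenone. Where complex I carries the response, rotenone should raise NADH and prevent a further hypoxic increase. Where NDI1 carries it, rotenone should do little and the increase should persist. We will also compare rise rates, which may be faster with NDI1.

Interpretation. Reversible matrix oxidation found only in NDI1 cultures will be reported as rescue with altered ROS compartmentalization. It would not show that ROS causes the rescue, because NADH signaling can return too. The glomus evidence is limited, its mechanism is inferred, and those mitochondria are unusually oxygen-sensitive. We will therefore use two-sided tests and establish the direction in smooth muscle ourselves.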